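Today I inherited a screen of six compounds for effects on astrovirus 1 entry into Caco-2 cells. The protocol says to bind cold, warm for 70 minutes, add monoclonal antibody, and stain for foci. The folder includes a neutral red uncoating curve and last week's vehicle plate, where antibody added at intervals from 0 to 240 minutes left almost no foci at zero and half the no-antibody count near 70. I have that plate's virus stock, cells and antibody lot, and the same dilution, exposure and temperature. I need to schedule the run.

Where did the 70 minutes come from? I would worry if someone had derived it from uncoating or a textbook endocytosis time, or carried it over from another antibody. Escape from neutralization can lag well behind genome release, and its timing shifts with the stopping reagent. An interval picked that way can leave the controls too sparse to show any inhibition.

Here it came from last week's vehicle plate, which used exactly the system and antibody conditions I will use. The nearly blank zero shows that the antibody stops bound virus, and the series spans the halfway point. That is the calibration this screen needs, so I have no reason to lengthen the interval or repeat the curve.

I'll follow the protocol as written. Each compound and the vehicle get replicate wells with and without antibody, added at 70 minutes. For each treatment, I'll divide foci with antibody by foci without. Vehicle should land near 0.5, and compounds falling clearly below it become candidates for slowing entry.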